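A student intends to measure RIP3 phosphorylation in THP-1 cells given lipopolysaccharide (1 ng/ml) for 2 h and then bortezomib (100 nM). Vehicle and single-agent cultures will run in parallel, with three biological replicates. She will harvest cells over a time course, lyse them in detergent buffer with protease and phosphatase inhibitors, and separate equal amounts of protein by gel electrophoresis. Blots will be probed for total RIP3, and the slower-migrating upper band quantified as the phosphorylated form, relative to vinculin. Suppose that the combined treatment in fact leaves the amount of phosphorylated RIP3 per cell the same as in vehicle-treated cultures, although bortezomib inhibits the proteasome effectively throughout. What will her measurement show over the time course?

Phosphorylation slightly slows RIP3 in a gel, so a total-RIP3 antibody detects the phosphorylated protein just above the main band. Could something else in that position rise with bortezomib? Ubiquitinated RIP3 is the obvious candidate, but each ubiquitin adds about 8.5 kDa, and the chains that accumulate during proteasome inhibition form a much higher ladder or smear. A cross-reacting protein would have to both co-migrate and respond to treatment to create a difference, and nothing here suggests that. Vinculin is abundant and long-lived, so it should remain a steady reference.

The upper band relative to vinculin should therefore be about the same in combination-treated and vehicle cultures at each time point, within replicate variation.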